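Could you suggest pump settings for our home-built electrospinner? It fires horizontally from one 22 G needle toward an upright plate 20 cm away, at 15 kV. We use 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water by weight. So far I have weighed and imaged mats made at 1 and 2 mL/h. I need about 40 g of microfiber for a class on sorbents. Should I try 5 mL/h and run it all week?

Aim for 150 mL/h. Small increases only lead toward the clogging and instability around 10 mL/h, whereas much faster feeding can restore steady spinning, probably because the tip has no time to dry. You should get porous, bead-free microfibers of better uniformity, without the splatter you might fear.

Put the rig in a fume hood, ground the plate, and verify that your pump can push that rate. Try 10, 30, 60, 100, and 150 mL/h for ten minutes apiece. On a horizontal rig, expect clumped material at the middle settings, and carry on anyway. When the cone disappears into the needle while the jet continues, leave it alone, because that is the state you want.

Vacuum-dry and weigh the samples, then compare electron micrographs. Use the quickest setting that runs steadily and gives separate fibers without beads on repeat runs. Your 40 g could take a few hours, though the mats will be fragile.

Evidence for horizontal operation is limited, and gravity's role is unsettled. If clumping persists, point the needle downward, which is the preferred arrangement.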